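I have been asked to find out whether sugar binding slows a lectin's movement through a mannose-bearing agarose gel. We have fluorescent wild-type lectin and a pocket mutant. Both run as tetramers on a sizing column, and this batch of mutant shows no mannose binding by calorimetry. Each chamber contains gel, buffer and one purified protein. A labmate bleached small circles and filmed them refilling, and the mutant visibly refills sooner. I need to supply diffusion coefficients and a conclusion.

Could anything besides lost sugar binding explain the faster mutant? In a cell, it could. A pocket substitution can leave a complex fully assembled while weakening its hold on a slow partner, such as RNA polymerase II, and the pocket then gets credit for the change in speed. There I would compare partner association before interpreting anything.

These chambers hold only purified lectin, gel and buffer, so there is no cellular partner to lose. Loss of sugar binding has also been measured directly in the batch we imaged. The ordinary comparison will do.

1. I will extract the intensities of the bleached spot, a distant unbleached reference region and the background for every frame.
2. I will calculate (spot − background)/(reference − background) and divide by its prebleach mean. This corrects for fading and puts the chambers on one scale.
3. I will check that each curve reaches a plateau, then read t½, the time taken to climb halfway from the first postbleach value to that plateau.
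4. For a uniform circular spot of radius w, I will estimate the apparent diffusion coefficient as 0.22w²/t½. With w in micrometres and time in seconds, the answer is in µm²/s.
5. I will plot the individual spots, look for odd ones near bubbles or gel edges, and compare the proteins across independently prepared chambers.

If the difference holds across chambers, I will report that mannose binding slows the lectin in this gel. I will call the coefficients apparent, because they combine time spent moving with time spent bound. No partner pull-down is needed for that conclusion.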